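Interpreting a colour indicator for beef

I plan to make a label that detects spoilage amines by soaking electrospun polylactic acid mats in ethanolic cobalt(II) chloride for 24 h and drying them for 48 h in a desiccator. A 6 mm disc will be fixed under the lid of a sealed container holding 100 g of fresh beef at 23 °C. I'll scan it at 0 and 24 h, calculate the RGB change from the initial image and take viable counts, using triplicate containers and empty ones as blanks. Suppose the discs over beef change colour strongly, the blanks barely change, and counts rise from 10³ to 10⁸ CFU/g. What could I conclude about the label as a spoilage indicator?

The first thing to consider is what else differs between a container of beef and an empty one. Cobalt(II) chloride can change colour by binding amines, but it is also the classic humidity indicator, turning from blue through violet to pink as it takes up water. Your discs will come out of the desiccator in the dry, responsive form. Beef is roughly three-quarters water, with a water activity near 0.99, so it will bring the sealed headspace close to saturation within hours, whether or not it spoils. The empty containers hold only a little room air and do not control for this.

The amounts strongly favour water. Saturated air at 23 °C holds about 20 mg of water per litre, continually replenished by the meat, while a 6 mm disc probably carries well under a milligram of cobalt salt. Amines will be trace components by comparison, appearing mainly late in spoilage and remaining largely protonated at the pH of meat. The polylactic acid will not protect the salt, because the mat is porous and the soaking leaves much of the cobalt on accessible fibre surfaces. With scans only at 0 and 24 h, an early humidity response and a late amine response could both give a large RGB change.

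You could conclude that the beef spoiled and that the label responds to its headspace, but not that it detects spoilage. Most likely, hydration accounts for much of the change, and fresh beef would trigger it too. Run blanks containing water or wet pads, include chilled beef whose counts stay low, and scan every hour or two at first, with counts along the time course. Then expose humidity-equilibrated discs to realistic ammonia or trimethylamine levels in humid air. The label is useful only if it shows a further, distinguishable colour change beyond the hydrated baseline that tracks spoilage.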